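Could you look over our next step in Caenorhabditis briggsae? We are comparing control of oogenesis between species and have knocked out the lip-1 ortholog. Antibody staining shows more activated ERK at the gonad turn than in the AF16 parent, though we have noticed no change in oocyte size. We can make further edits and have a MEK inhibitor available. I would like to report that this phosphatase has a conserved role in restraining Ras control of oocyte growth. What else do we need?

The direction of the effect is still open. Even in C. elegans, laboratories disagree on whether lip-1 loss increases or decreases germline signaling. Moreover, C. elegans rskn-1 mutants gain staining at the turn while suppressing activated Ras and aggravating weak mpk-1. I would proceed as follows.

1. Map the change. Mark parent and knockout gonads with distinct antibodies, stain them together, and expose for AF16. Quantify early pachytene apart from midpachytene, the turn and proximal oocytes. Early pachytene is the region tied to Ras-driven small oocytes in C. elegans, which needs confirming in your species.

2. Put most effort into genetics. Make and validate activated let-60 and partial-loss mpk-1 alleles, then combine each with your knockout. Compare oocyte size in all genotypes at 20 and 25 °C.

3. Check an ERK substrate's phosphorylation, using your MEK inhibitor to verify that the readout depends on the pathway.

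Claim restraint if the knockout worsens activated Ras and rescues weak mpk-1. The opposite outcome means the gene supports this output, however bright the turn looks.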